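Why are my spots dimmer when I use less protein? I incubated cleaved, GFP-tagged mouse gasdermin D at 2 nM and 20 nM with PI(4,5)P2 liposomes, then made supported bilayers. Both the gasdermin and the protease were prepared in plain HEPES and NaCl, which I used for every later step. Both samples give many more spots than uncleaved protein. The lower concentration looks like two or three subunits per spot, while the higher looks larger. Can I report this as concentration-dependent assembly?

Data like these arise because each spot's brightness reflects the number of fluorescent subunits that assembled and stayed in the membrane. More gasdermin D during incubation gives larger assemblies, so dimers and trimers at 2 nM and bigger ones at 20 nM are expected.

That reading becomes doubtful when a reducing agent is present, whether added deliberately or carried in with a stock. At 2 nM protein, 1 mM TCEP, DTT or 2-mercaptoethanol can deplete the bound population, leaving you to size the remnants. Not every lab sees this, so readers using those agents should compare spot counts with and without them. Your two stocks and all later steps contain only HEPES and salt, so that cause is absent.

Yes, go ahead. Give the dilution-corrected density for each sample, fit each histogram with Gaussians at whole multiples of monomeric GFP brightness, and account for nonfluorescent GFP. Use well-resolved spots, diluting after incubation if necessary. Describe the result as assembly size, since permeabilization needs its own assay.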